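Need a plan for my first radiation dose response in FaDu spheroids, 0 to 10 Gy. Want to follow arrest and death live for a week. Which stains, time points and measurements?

Use brightfield size for growth arrest, a green caspase-3/7 probe for apoptosis and DRAQ7 for membrane failure. FaDu is p53 mutant, so expect a transient G2 arrest, with death following failed mitoses over several days.

- Seed about 1,000 cells per well in ultra-low attachment U-bottom plates, and irradiate at 300 to 400 µm, before substantial hypoxia adds resistance.
- Give 0, 2, 4, 6, 8 and 10 Gy, with one plate per dose and eight to twelve spheroids each. Take the sham plate to the irradiator too.
- Start with 2 µM caspase probe and 1 µM DRAQ7. Replace half the medium, including dyes, on days three and five after imaging.
- Image before irradiation and daily afterward at fixed settings. Record volume relative to day zero and background-subtracted mean intensity for each dye.
- Include unstained wells to check dye toxicity, and 1 µM staurosporine as a death control.

Size alone can't separate arrest from balanced division and death. Seeing arrest live takes a reporter such as FUCCI, so otherwise dissociate spare spheroids at 12, 24 and 48 hours for DNA content by flow.

Keep the plates for another two weeks if you can, because spheroids that look stalled on day seven often regrow.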